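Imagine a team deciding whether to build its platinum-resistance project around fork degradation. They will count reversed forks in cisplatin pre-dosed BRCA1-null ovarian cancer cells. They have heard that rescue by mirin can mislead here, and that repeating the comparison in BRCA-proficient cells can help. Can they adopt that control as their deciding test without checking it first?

They can try it, but it may give no verdict. The effect itself is real: in these pre-dosed cells, mirin restores reversed forks and reduces detectable gaps, although fibers show no degradation. In proficient cells, low reversal that climbs with mirin would support a switch away from repriming. High, unchanged reversal is uninformative, because pre-dosing induces little or none of the repriming enzyme PRIMPOL there.

So they should first score daughter-arm gaps and run matched fibers with and without mirin, trying the control if tracts are intact. They should commit the project to degradation only if tracts shorten and mirin prevents it.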